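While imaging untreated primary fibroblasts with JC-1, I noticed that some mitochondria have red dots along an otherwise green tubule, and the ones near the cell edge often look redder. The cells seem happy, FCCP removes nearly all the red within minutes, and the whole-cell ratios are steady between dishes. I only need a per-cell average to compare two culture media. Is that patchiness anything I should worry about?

No, that patchiness is normal for JC-1. The red aggregates form locally where the dye is concentrated enough, so they often appear as dots along a green tubule. Redder peripheral mitochondria are also common, and can reflect easier dye access in thin cytoplasm as well as real differences in potential. Your FCCP response and steady ratios support going ahead.

Subtract background in each channel, then divide total red by total green within each whole-cell outline, including the edges. Keep exposure fixed and avoid saturating the dots.

Stain and image both groups in the same buffer at similar confluence, because serum and cell density can affect loading. Include FCCP for each medium, and compare averages from at least three independent experiments rather than treating each cell as a replicate.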